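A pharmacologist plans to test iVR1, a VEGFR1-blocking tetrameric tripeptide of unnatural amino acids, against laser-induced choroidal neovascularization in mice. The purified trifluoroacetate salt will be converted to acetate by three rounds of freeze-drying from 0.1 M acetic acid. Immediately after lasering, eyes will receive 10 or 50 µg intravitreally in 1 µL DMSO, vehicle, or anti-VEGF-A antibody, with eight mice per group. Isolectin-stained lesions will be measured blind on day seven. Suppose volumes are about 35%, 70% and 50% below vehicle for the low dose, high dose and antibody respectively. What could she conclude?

A peptide purified in trifluoroacetic acid carries trifluoroacetate as a counter-ion on its positively charged groups. Repeated freeze-drying from excess acetic acid replaces much of this with acetate and leaves the covalent structure unchanged. To weaken receptor blockade, the treatment would have to degrade or irreversibly aggregate the peptide. However, 0.1 M acetic acid is mild, at roughly pH 3, the sample is frozen for most of the process, and such short peptide arms have no elaborate fold to lose. The peptide has already tolerated stronger acid during purification, and its counter-ions exchange with the surrounding salts once it is in the eye. The conversion is therefore no cause for concern, and any lost activity could only have reduced the benefit observed.

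She could conclude that intravitreal iVR1 acetate inhibits laser-induced choroidal neovascularization in mice in a dose-dependent manner, reducing day-seven lesion volume by about 35% at 10 µg and 70% at 50 µg. The vehicle group accounts for the injection and the DMSO, blind measurement guards against biased scoring, and the antibody's 50% reduction confirms that the model responds to an established antiangiogenic treatment.

The high dose performed at least comparably to the antibody at the dose tested, and was numerically better. Whether 70% reliably exceeds 50% depends on the scatter, which she should assess using the eight mice per group as the independent units.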